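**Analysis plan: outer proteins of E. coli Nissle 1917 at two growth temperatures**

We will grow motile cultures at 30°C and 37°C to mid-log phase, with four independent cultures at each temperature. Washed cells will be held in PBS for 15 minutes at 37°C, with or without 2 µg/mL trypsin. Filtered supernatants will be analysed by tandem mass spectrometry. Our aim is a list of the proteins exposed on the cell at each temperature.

Every identified protein will be classified as surface-anchored, secreted or cytoplasmic before treated and control samples are compared. Secreted proteins found only with trypsin will be reported as showing protease-dependent recovery and kept off the surface list.

Simple subtraction would assume that secretion contributes equally to both samples. However, briefly incubated controls may contain almost no detectable exported protein, while trypsin changes its release or recovery. We therefore expect FlgM alongside flagellin in treated samples and little or none in controls. This expectation rests on limited Salmonella evidence, and the mechanism is unresolved.

Both supernatants will be digested with fresh trypsin for about 20 hours, making incomplete digestion an unlikely reason for absence. For each temperature and treatment, we will assess lysis using ribosomal proteins and elongation factor Tu, and check whether secreted hits track these markers.

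Anchored proteins reproducibly recovered with trypsin, and not explained by lysis, will form the surface list. We will not infer fold changes, new synthesis or zero secretion from detection alone, or burial from missing peptides.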